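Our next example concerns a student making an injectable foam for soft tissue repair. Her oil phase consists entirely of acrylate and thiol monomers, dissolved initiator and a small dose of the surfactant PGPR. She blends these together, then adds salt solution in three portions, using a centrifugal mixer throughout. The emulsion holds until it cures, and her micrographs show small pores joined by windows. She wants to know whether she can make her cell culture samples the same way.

Think about when the order of addition causes trouble. It happens when hydrophobized particles share the job of stabilization with a little surfactant. Surfactant added at the start can then spoil the emulsion, probably by changing how the particles are wetted, while surfactant added at the end can leave the pores sealed. In that case you would dilute it in monomer, add it just ahead of the last water portion, and emulsify by shaking. Labs differ on how well that works, so you would test it against both other timings.

Now read her ingredients again. There are no particles. The PGPR has no particle surface to alter and no shell to cross. It is her only stabilizer, so she needs it there from the first drop of water, and holding it back would leave the early droplets unprotected. Her mixer is also well suited to a surfactant emulsion.

So yes, she should carry on exactly as before. She should confirm the windows in each new batch and test her cells on unwashed foam, since that is what the tissue will meet.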